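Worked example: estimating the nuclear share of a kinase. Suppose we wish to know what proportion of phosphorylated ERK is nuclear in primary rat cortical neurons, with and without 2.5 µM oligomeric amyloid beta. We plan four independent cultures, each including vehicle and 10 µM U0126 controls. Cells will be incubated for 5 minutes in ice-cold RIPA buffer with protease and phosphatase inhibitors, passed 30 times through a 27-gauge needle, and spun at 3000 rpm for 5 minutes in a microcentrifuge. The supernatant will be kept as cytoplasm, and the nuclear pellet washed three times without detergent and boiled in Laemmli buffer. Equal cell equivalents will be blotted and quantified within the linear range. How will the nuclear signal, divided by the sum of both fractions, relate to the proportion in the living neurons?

RIPA buffer is designed to extract whole cells. Its deoxycholate and SDS, together with a nonionic detergent, dissolve nuclear membranes as well as the plasma membrane, and thirty needle passes complete the disruption. Phosphorylated ERK is largely soluble or loosely bound, so most of the nuclear pool will enter the supernatant labelled cytoplasm. The pellet will hold residual chromatin and insoluble debris. Washing reduces cytoplasmic carryover but cannot recover what has escaped.

The calculated fraction will therefore underestimate the nuclear share in living neurons, probably severely. It measures extraction-resistant phospho-ERK, so even a substantial movement into the nucleus with amyloid beta could be missed. U0126 confirms that the signal depends on MEK but says nothing about its location.

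We should instead use gentle hypotonic or digitonin lysis, checking tubulin, lamin and a soluble nuclear protein in both fractions. Because ERK can leak even from intact isolated nuclei, the estimate is best anchored by confocal phospho-ERK immunofluorescence in rapidly fixed neurons.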